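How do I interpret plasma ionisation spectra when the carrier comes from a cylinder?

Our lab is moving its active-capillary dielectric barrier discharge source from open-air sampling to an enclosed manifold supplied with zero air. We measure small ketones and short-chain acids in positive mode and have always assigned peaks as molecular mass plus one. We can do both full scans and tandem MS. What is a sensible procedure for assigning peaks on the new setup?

Best answer: In very dry air, these spectra can consist almost entirely of fragments of protonated molecules. Removing water need not hand the chemistry over to NO⁺ addition. Proton transfer can continue from m/z 29, probably N₂H⁺, and become far more energetic.

For a donor BH⁺ and analyte M, the energy released is PA(M) − PA(B), where PA means proton affinity. Use 494 kJ/mol for N₂, 691 for water and 810–840 for small ketones. You get 120–150 from hydronium but around 320–350 from N₂H⁺. Ketone full scans then resemble collision-induced dissociation (CID) spectra with the collision energy off, and subtracting one from the tallest peak gives the wrong mass. Short-chain acids retain more MH⁺ but also break up.

Begin with a blank extending down to about m/z 10. The trio 29, 30 and 32 signals dry conditions, whereas 37 and 55 signal humid ones. With sample present, remember that 55 can also be a fragment.

Obtain masses and concentrations in humidified gas. Send around three quarters of the inlet flow through a pure-water bubbler, equilibrate for at least eight minutes and hold humidity constant. MH⁺ and its hydrate should dominate.

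Then go dry with the source unchanged, and wait until the reagent signals level off. You may lose over nine tenths of the ion current, but the fragments can distinguish isomers. Maintain a library for each condition.

Check assignments against CID of MH⁺ produced in humid gas, trying about 20 V in argon first. The same principal fragments, with weak radical markers such as 58, point to dissociative protonation.

Lastly, test 29 against CO₂ in the collision cell at zero energy. N₂H⁺ protonates CO₂ to give 45 and HCO⁺ does not, although a mixture remains possible.

This picture is inferred from one instrument and few compounds. Repeat the checks for other classes, intermediate humidity or different interface voltages.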